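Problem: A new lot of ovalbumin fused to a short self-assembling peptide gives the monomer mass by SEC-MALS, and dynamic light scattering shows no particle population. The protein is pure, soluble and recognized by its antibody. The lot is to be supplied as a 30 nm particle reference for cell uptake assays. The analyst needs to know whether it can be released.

Action: Hold the lot. Monomeric readings can mislead when fusions are being screened for immunogenicity, because a construct may improve antibody responses without detectable assembly. This material, however, is a 30 nm reference, so size in buffer is the very property being supplied, and two methods agree that it fails. Run a retained good lot to confirm instrument performance. Check intact mass for loss of the peptide, and review pH, salt and concentration during assembly. Reassemble or remake the material, and release it only when it meets the size specification.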